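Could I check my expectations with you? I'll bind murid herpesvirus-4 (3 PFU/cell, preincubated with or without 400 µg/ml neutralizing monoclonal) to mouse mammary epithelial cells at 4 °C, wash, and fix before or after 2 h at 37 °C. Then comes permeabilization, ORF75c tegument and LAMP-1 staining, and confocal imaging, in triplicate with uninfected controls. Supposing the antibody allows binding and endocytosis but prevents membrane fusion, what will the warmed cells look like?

I start with where ORF75c can go. It sits inside the envelope, so it escapes only after fusion, which for this virus happens in late endosomes. Released ORF75c then accumulates in the nucleus. Uptake takes minutes and delivery to late endosomes roughly 30 to 60 minutes, so two hours should separate the outcomes well. Newly made ORF75c, a late protein, should contribute little that early.

Could defective particles dominate the picture? At a rough 10 to 100 particles per PFU, I'm adding 30 to 300 per cell, and most will never make a plaque. But failing to make a plaque doesn't mean failing to fuse, since infection can stall at many later steps. Nearly all would have to be fusion-defective to erase the contrast, and the antibody-free wells would reveal that. I expect only some residual endosomal signal there.

Could the antibody run out or fall off? At 400 µg/ml it is about 2.7 µM, whereas even 10⁹ particles per ml with a thousand sites each offer only about 2 nM of target. Washing removes that excess and endosomes acidify, but bivalent binding to a densely coated envelope should usually last for hours, and the supposed block implies that it holds. Since the coat persists, I'd make sure the secondaries cannot recognize it, using different species or isotypes.

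So I expect the warmed, antibody-treated cells to show punctate cytoplasmic ORF75c, largely within LAMP-1-positive late endosomes and lysosomes, often clustered around the nucleus, with little or none inside it. Lysosomal digestion may dim these puncta somewhat. Warmed cells without antibody should show clear nuclear ORF75c and fewer endosomal puncta. Before warming, both groups should have surface puncta separate from LAMP-1.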